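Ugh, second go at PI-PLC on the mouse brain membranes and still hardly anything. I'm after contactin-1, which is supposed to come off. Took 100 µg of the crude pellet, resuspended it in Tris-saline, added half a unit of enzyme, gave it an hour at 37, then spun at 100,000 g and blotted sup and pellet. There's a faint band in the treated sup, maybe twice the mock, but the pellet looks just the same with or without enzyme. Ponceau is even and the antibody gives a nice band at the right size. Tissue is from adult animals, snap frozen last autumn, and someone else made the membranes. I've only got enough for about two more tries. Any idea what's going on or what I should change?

My best bet is that the enzyme is working but can't reach much of the contactin-1, or that cleaved protein is staying in the pellet. Crude brain membranes contain sealed vesicles and myelin, and contactin-1 binds transmembrane partners such as Caspr. Twice the mock suggests some real cleavage, and you wouldn't see a 10 to 20% loss from the pellet. Weak enzyme is the next suspect, while storage at minus 80 is unlikely to matter.

Before using more sample, reprobe your blots for NCAM-120, another GPI-anchored protein. Good release points to something specific to contactin-1, while poor release suggests access or enzyme. You can also test the enzyme on live cultured cells by loss of surface CD59 or Thy-1, and replace it if it fails.

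For the next try, use Triton X-114 to open the vesicles. Wash 100 µg of membranes in 0.1 M sodium carbonate for 30 minutes on ice to strip peripheral proteins, pellet at 100,000 g and rinse in Tris-saline, pH 7.4. Resuspend in 200 µl of that buffer with 1% precondensed Triton X-114 and protease inhibitors. Split it, add 0.5 U of PI-PLC to one half, and incubate both for two to three hours at 37°C with mixing. Don't clear the extract first, because much of the contactin-1 is insoluble in cold Triton.

Then chill, spin cold and keep the pellet. Warm the supernatant to 37°C and spin at room temperature to separate the phases. Blot equal proportions of aqueous phase, detergent phase and pellet. You're looking for an enzyme-dependent gain in the aqueous phase, which needn't be complete. About 20 µg per condition may suffice with your antibody, so scale down if you can.

If it stays in the pellet, use your last aliquot to solubilise in 60 mM octyl glucoside, digest, and dilute well before partitioning. If you only need evidence of anchoring, reproducible partial release over mock is a reasonable result.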